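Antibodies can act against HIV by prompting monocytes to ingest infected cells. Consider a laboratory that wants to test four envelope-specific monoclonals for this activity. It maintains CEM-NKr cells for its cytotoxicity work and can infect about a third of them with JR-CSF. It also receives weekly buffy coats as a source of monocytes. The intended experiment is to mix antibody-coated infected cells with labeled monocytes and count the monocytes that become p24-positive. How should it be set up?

The most consequential choice is the target cell. Although CEM-NKr cells serve well in cytotoxicity assays, they can produce no measurable phagocytosis by primary monocytes, even at this infection rate. Infected primary CD4+ T cells give a clear signal with an active IgA, typically 10–20% positive monocytes over a background below 5%. Their smaller size may contribute, but this is unproven.

Prepare primary targets from the buffy coats by activating CD4+ T cells with phytohemagglutinin for 48 hours. Use them three to four days after infection, when 10–40% contain p24. Coat 30,000 with antibody for 30 minutes, then add 90,000 labeled monocytes for three hours, both at 37°C. Stain surface CD3 to reveal attached targets before fixing, permeabilizing and staining p24. Gate on the no-antibody sample and subtract the irrelevant-antibody percentage.

Experience is not uniform among laboratories, so first offer both targets to the same monocytes with a known active antibody and both controls. Test the four monoclonals on a target that exceeds background, defaulting to primary cells when that pilot isn't feasible.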